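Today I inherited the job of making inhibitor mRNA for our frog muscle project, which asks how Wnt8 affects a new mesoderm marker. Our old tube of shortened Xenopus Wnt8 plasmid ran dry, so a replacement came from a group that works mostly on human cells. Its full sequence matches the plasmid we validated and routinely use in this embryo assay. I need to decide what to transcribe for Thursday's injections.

I should transcribe the replacement as supplied and inject our usual dose. Comparing several nearby stop positions would matter if I were carrying the cut over to another species' Wnt8, because an aligned endpoint can yield a much weaker inhibitor. Here the sequence match tells me I have the same frog construct, going into the assay where we already validated it. The sender's interest in human cells changes nothing. I'll check the RNA on a gel, include our normal sibling controls, and go ahead on Thursday.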